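A little palmitic acid, added to defatted albumin, brightens the fluorescent gold clusters grown in that protein. I gather that ordinary albumin arrives with fatty acids already bound, so it slightly outperforms the defatted grade for a reason that its name never mentions.

My other reading was on lactoferrin, an iron-binding milk protein. Dairy powder can stop yeasts at much lower doses than pure, intact material with similar iron-binding capacity. The extra potency probably lies in protein fragments. In both cases, a minor component seems to earn credit for the major one.

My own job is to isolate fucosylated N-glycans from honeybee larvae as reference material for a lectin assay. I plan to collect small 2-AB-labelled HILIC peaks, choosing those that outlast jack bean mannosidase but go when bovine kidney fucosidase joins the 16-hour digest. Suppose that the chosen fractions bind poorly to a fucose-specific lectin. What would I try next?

My selection depends on another protein purified from cattle, so its apparent activity could also belong partly to a minor component. Where albumin has fatty acids and lactoferrin has fragments, fucosidase may have other glycosidases. One that removed terminal GlcNAc would leave an arm open to mannosidase, and I'd have selected fractions with no fucose. I might then reject a perfectly good lectin. The gold chemist can welcome the extra activity, but I need to tell the two apart.

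The relevant fact is that kidney fucosidase can have up to about 0.2% β-N-acetylglucosaminidase in it, probably enough to wipe out minor GlcNAc-terminated peaks overnight with mannosidase. Before collecting more or changing lectins, I'll treat a portion of each fraction with glucosaminidase alone. A drop of roughly 0.5 to 0.7 glucose units would indicate a GlcNAc cap. I'll measure the mass of an untreated portion too, and keep as references only fractions whose composition includes fucose.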